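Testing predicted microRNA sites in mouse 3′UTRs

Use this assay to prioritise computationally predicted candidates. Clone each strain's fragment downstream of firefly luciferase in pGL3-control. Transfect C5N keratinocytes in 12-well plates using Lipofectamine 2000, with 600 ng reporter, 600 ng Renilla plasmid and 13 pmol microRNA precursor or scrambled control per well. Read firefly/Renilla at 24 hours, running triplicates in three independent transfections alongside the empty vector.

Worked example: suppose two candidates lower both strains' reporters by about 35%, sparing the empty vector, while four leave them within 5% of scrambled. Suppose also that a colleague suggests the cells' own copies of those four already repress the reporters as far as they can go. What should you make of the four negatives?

Treat the four as negatives and move them down the list. They show no useful repression of either strain's fragment under conditions in which two other candidates worked.

For your colleague to be right, the cells would need enough of each of the four microRNAs to occupy essentially all of its sites on the reporter. That is a demanding condition. Transfected cells carry many copies of pGL3-control, whose SV40 promoter and enhancer produce abundant transcript. Meanwhile, 13 pmol of precursor in roughly 1 mL gives about 13 nM, which normally raises the active microRNA well above its native level. A very abundant endogenous microRNA can shrink the additional effect, but reducing it to under 5% for four separate candidates is unlikely. Predicted sites, by contrast, are often nonfunctional, so four failures out of six is an ordinary result.

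The two positives show that the precursors reach the cells and that 24 hours is long enough to see repression. Their lack of effect on the empty vector places the response in the cloned fragments, and three independent transfections should readily separate a 35% fall from one of 5% or less.

Record the four as showing no detectable repression in this assay; inhibitor experiments are not needed to set these priorities. Take the other two forward to seed-site mutagenesis to confirm direct targeting, noting that neither distinguishes between the strains.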